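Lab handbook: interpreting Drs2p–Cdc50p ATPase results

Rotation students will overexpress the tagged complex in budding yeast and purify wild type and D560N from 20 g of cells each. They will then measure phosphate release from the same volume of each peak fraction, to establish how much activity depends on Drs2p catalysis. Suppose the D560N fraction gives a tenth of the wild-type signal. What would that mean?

It would not establish that nine tenths of the activity depends on Drs2p catalysis. D560N is expressed very poorly in this system, and the same mass of cells yields far less of both subunits. The mutant is inactive, but a fraction containing so little complex would give a low reading anyway. Use the following procedure to get an interpretable comparison.

1. Run equal volumes of both fractions on a gel and detect Drs2p and Cdc50p. This shows what each assay actually received. Expect both to be weak for D560N. The cause is unknown, but the shortage is characteristic of this mutant and need not mean that you mishandled the column.

2. Replace D560N with E342Q, expressed from the same plasmid as Cdc50p. This is the step that matters most. E342Q disables the DGET dephosphorylation motif while leaving the yield of both subunits at the wild-type level.

3. Process 20 g of these cells exactly as you process wild type. Identical handling keeps the preparations comparable, and this mutant needs no additional material.

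4. Check the new fractions on a gel and assay equal amounts of complex. Any difference in rate can then no longer be put down to a shortage of flippase.

5. Test each preparation with and without PI4P, including phosphatidylserine in both conditions. PI4P activates Drs2p, so holding everything else constant isolates the response of interest.

6. Subtract the rate without PI4P from the rate with it. This is necessary because even E342Q preparations hydrolyse some ATP, probably through a contaminating enzyme. That background does not respond to PI4P, so the mutant's difference should be undetectable.

7. Record the gel alongside the rates, since the conclusion rests on both. Assign to Drs2p the PI4P-dependent activity that is present in wild type and absent from the matched E342Q sample.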